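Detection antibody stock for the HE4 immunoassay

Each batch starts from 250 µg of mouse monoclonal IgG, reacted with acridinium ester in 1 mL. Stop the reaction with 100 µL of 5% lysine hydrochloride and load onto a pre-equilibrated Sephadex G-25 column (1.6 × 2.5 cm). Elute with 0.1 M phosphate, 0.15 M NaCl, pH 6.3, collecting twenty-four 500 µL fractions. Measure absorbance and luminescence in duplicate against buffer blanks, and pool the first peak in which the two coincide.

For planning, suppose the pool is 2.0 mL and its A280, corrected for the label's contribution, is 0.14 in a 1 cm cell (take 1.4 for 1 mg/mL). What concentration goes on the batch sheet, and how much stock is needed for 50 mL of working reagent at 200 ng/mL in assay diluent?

The corrected absorbance gives 0.14/1.4 = 0.10 mg/mL, so the 2.0 mL pool contains 200 µg of IgG. That is 80% of the starting material, a believable recovery for a small desalting run.

With no carrier in the elution buffer, some antibody could stick to the resin and tubes. However, you measure the concentration after elution, so those losses are already included. Only later adsorption would make the recorded value wrong, and a 10% error would require losing 20 µg. A few square centimetres of polypropylene should take up roughly a microgram or two at most. Adsorption matters more at 200 ng/mL, where the usual protein-containing assay diluent protects against it. Adding carrier before the absorbance reading would spoil the measurement.

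Free label could also overlap the antibody on such a short column. The bed volume is about 5 mL, though, and the 1.1 mL load is 22% of that, within the normal range for desalting. Pooling the first coincident peak selects the conjugate, and the label's absorbance has already been subtracted, so a little overlap would not materially change the protein figure.

Enter 0.10 mg/mL (100 µg/mL) on the batch sheet, with 2.0 mL volume and 80% recovery. The working reagent needs 50 mL × 200 ng/mL = 10 µg of antibody, so add 100 µL of stock to 49.9 mL of assay diluent, a 1:500 dilution.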